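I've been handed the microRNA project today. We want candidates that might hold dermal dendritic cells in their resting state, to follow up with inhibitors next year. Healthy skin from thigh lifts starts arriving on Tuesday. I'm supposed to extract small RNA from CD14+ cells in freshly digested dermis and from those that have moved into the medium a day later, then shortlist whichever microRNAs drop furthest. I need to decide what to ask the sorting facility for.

Ordinarily I'd request all non-autofluorescent CD14+ cells, but that could fill my shortlist with macrophage microRNAs. CD1c− macrophages are present in digests and hardly migrate, so anything specific to them would plummet without being regulated. The cells that leave are essentially the CD1c+ subset. I'll therefore request CD14+CD1c+ cells from both samples, counting dim ones above each sample's fluorescence-minus-one boundary. Findings differ between groups, so I should digest the leftover tissue to look for retained CD1c− cells, and make sure purified ones don't turn positive within a day.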